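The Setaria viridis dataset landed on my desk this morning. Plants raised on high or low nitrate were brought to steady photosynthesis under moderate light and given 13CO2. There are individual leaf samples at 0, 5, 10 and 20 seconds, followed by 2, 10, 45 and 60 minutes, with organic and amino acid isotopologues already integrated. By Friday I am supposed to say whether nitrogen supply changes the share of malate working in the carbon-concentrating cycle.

Ordinarily I would subtract the final unlabelled malate percentage (m0) from 100, but that also counts any non-photosynthetic malate that labels slowly. It only gives me a ceiling, and an apparent nitrate effect could lie entirely in that slower pool.

I need something that reports on the fast pool. Aspartate should, being made from the same oxaloacetate and almost wholly active. I will first make sure its m0 heads towards zero in one phase, getting below roughly 10–20% by two minutes.

Then, separately for each treatment, I will put malate m0 (%) on y and aspartate m0 (%) on x, keeping every leaf as its own point and stopping at 20 s. My active percentage is 100 minus the fitted line's intercept, with a confidence interval.

I am assuming that the two active pools label at similar speeds. Lagging malate would pull my estimate down, and inactive aspartate would push it up. Other labs' findings are inconsistent, and the ceiling may prove close, so Friday's slide will show both estimates for both treatments.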